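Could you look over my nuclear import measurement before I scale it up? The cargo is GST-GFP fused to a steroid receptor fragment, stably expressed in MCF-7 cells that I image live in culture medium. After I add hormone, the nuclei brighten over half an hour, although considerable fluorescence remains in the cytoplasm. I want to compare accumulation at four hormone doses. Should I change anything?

Your design can stay as it is. Misleading cytoplasmic signal arises when recombinant cargo is applied to digitonin-permeabilized cells and lodges on their remnants. That calls for 0.01% Triton X-100 and a check of nuclear integrity. Your cells are intact and make their own reporter, so their cytoplasmic fluorescence is a real pool of protein, and you should add no detergent. Subtract the background from cells lacking the reporter, keep exposures constant, and plot the nuclear-to-cytoplasmic ratio over time for at least 30 cells per dose, alongside a vehicle control.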